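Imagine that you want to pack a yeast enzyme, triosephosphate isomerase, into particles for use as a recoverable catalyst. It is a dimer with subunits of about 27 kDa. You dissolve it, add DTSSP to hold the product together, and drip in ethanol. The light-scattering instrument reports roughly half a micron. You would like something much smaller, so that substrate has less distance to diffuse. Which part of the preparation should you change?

Change when the crosslinker goes in. Many of you will want to add more, to freeze growth early. Yet raising DTSSP during desolvation can make particles bigger. We think ethanol crowds the proteins and the crosslinker locks in passing encounters, although that explanation hasn't been tested. Adjusting the ethanol ratio may do comparatively little. So we build the particles first and fix them later.

First, make up about 1 mL of enzyme at 3 mg/mL in phosphate-buffered saline, with no DTSSP. Second, stir at 600 rpm at room temperature while delivering four volumes of absolute ethanol at 1 mL per minute. Third, centrifuge for 15 minutes at 15,000 × g.

Fourth, sonicate that pellet into 1 mL of buffer free of amines, which would consume your reagent. If you want a protein coat, include the coating protein now at about 3 mg/mL. Fifth, bring DTSSP to 5 mM and give it one hour of stirring at 4 °C. Sixth, stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes. Seventh, centrifuge for 30 minutes at 20,000 × g and 4 °C, and sonicate into buffer.

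You're hoping for something around 200 nm. Compare old and new batches in the same aqueous buffer, and use electron microscopy to tell big particles from clumps. Confirm that a reducing gel gives you monomers, and assay activity. Measure how much protein you recover, because unfixed cores may dissolve. Should that happen, use just enough early crosslinker to preserve them.

Remember that this guidance comes from one protein and one crosslinker. Lysine content, pH, concentration or another chemistry could alter it. Make replicates, and try an ethanol ratio on either side of 4:1, since the ratio may matter more near the precipitation threshold. And don't assume that DTSSP added after assembly affects size in the same way.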